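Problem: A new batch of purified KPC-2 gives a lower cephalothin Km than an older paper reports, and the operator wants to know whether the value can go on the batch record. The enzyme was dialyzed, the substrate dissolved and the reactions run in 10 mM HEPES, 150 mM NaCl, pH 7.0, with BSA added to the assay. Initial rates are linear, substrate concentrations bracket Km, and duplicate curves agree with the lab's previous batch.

Action: Accept the result. A KPC-2 Km becomes suspect when the reaction contains substantial phosphate, which competes with substrate (Ki about 7 mM) and raises Km severalfold at 50 mM. Here the assay and both stocks use dilute HEPES, so that source of error is absent and no correction or buffer series is needed. Fit v = Vmax[S]/(Km + [S]) as usual, and record the constants with their uncertainties, buffer, salt and temperature. Treat the older paper as a benchmark only if its assay conditions match yours.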